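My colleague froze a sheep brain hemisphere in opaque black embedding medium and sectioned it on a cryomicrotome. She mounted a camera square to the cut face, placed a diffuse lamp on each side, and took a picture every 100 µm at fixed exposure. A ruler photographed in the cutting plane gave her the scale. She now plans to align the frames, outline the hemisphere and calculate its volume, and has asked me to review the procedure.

Her procedure is appropriate, and she should go ahead. The main thing to ask of such photographs is whether each outline belongs to the plane just cut. In paraffin it may not, because translucent wax reveals tissue lying deeper in the block. That calls for an oblique camera at Brewster's angle, a polarizer, and a lamp moved a few degrees away from the mirror position to recover contrast.

Her block is frozen in opaque medium, however, which hides the parts of the hemisphere that it still covers. The face-on view already gives the outline she needs. Tilting the camera would add foreshortening with no expected benefit for this measurement.

She should correct any shifts between frames, segment tissue from the black background, and inspect the masks against the photographs. She can then convert pixel counts to square millimeters, sum the areas, and multiply by the 0.1 mm spacing. Viewing the stack from the side will help reveal misaligned frames. The result should be reported as the volume of the frozen specimen.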